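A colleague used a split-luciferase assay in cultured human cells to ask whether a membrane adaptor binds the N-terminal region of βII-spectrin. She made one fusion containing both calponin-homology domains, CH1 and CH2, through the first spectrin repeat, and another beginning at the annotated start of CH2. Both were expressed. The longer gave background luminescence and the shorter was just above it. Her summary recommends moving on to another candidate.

The recommendation is premature. Both fusions retain the first helix of CH2, which can suppress β-spectrin binding even after CH1 is gone. Changing the reporter does not remove that risk. She should locate the helix on a structure and make a fusion starting just after it, keeping the remaining CH2, linker and first repeat. Her shorter fusion is the matched control. A marginal signal may become strong. If it does, she should compare expression and test an equivalently cut paralogue and adaptor point mutants, since a broken fold can be sticky.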